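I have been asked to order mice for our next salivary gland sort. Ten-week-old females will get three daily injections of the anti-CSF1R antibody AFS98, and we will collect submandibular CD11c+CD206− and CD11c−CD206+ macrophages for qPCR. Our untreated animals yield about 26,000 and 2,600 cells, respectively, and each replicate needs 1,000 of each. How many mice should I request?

Both subsets need CSF1R to develop, but that does not tell me how established cells will tolerate brief blockade. I expect heavy CD11c+ loss. For CD206+ cells, labs differ for untested reasons, from relative sparing (0.75–1.4 mg total, intravenously) to marked loss (3 mg, intraperitoneally). Either subset could limit my sort.

I will provisionally assume that only 5–20% of each remains, then count both per gland in a few treated and isotype mice on our regimen. Until then, I will neither finalize the order nor call the depletion selective.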